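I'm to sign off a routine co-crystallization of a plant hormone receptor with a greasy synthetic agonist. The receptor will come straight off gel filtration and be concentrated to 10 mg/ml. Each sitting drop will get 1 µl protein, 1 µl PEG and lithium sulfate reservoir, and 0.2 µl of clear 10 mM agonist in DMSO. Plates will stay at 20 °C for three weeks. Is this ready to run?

Aggregates from storage would be the usual concern, but fresh gel filtration takes care of those. I'm less easy about the agonist being dissolved in one liquid and put to work in a very different one. A solvent loses most of its dissolving power when diluted with water, and whatever depended on it can fall out, however clear the stock.

Here the DMSO goes down to about 9%, leaving 0.9 mM of a greasy molecule in salty water. If it precipitates heavily, I could get no crystals and write off a receptor complex that crystallizes perfectly well. That can happen with a hydrophobic kinase inhibitor, where changing the stock solvent can rescue growth. For this agonist it's only a suspicion, so I want a small comparison before the full run.

I'll dissolve dry agonist at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and add 0.2 µl per 2 µl drop. The surfactant probably holds the compound in micelles after dilution, though the recipe has little evidence behind it. These drops will go beside the DMSO ones, each with protein-free and ligand-free controls. If the DMSO stock precipitates heavily without receptor, I'll try the new vehicle for the full run before cutting the dose, and check any crystals for agonist with an omit map.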